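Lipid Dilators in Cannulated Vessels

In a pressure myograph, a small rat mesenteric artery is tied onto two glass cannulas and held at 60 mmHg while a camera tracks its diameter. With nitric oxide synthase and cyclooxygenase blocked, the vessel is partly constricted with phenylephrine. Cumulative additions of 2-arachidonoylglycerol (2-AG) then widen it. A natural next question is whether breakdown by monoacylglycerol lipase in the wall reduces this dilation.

An inhibitor can answer this only at concentrations that leave constriction intact. The 1–10 µM customary in biochemistry may dilate the vessel directly, mimicking protection of 2-AG and shrinking the measurable range. Instead, pretreat for 40 minutes with JZL184 at 300 nM or MAFP at 30 nM, allowing covalent inactivation to accumulate.

These ceilings are approximate and come from wire-mounted vessels. Before collecting curves, therefore, record constricted diameter with inhibitor but no 2-AG throughout an equally long run. Reduce the concentration if the artery widens more than a vehicle control.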